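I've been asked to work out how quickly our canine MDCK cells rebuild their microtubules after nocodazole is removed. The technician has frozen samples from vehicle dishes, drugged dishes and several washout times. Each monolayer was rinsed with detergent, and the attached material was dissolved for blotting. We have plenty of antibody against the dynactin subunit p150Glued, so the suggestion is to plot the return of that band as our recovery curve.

That curve assumes p150Glued starts low under the drug, but it may start high. These samples contain nuclei, and while nocodazole strips tubulin from the residue, it can increase dynactin, dynein, BICD2 and LIS1 there. They apparently collect on the nuclear envelope, which survives detergent. During washout, dynactin could leave the envelope as it joins new microtubules, so good recovery might give a flat or falling band.

I'll follow tubulin itself, with MAP4 or EML4 as support, after confirming that they drop in the drugged sample. I'll load equal cell equivalents and calculate log2(time point/vehicle) for each. Neither dynein nor its partners can be my loading reference. If I show p150Glued, I'll label it as the total retained on all insoluble structures.

I can't assume dog cells behave this way, since the fractionation evidence is from one human line and dynactin's destination is partly inferred. I'll stain vehicle, drugged and washout coverslips for tubulin and p150Glued, both unextracted and extracted, and look for a ring around the nucleus.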